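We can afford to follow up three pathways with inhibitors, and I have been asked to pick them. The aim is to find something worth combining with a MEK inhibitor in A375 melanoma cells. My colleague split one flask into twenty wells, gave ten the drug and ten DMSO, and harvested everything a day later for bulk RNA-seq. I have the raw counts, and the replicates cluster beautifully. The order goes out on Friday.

All twenty wells came from one flask, so dispersion may be tiny. In that case the signal-to-noise ratio used in gene-set enrichment analysis (GSEA), (μ1 − μ2)/(σ1 + σ2), rises with read count at a given fold change. A few abundant responders can carry a whole pathway. Shuffled labels erase those extreme scores from the null, so the pathway looks significant even with ten wells per arm, and we buy the wrong inhibitor.

Before shortlisting, I will estimate dispersions from raw counts in edgeR, treating 0.01 or less as a strong warning. Then I will compute the ratio on median-of-ratios normalized counts, order genes by mean count, and draw a boxplot per 1,000 genes. If the boxes keep widening past a few tens of reads, I will run preranked GSEA on all expressed genes with signed scores, gene-set permutation and the classic, unweighted statistic. Level boxes with dispersions mostly above 0.1 would allow label shuffling.

Correlated genes can inflate preranked significance, so a pathway only gets our money if camera supports it too and its leading edge extends beyond a few abundant transcripts.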